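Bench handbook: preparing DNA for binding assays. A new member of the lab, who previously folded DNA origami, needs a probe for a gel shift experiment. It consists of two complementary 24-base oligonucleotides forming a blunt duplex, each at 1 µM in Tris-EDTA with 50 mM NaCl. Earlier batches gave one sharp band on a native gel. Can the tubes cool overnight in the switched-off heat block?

Yes. Prolonged warmth matters for origami, whose finished bodies appear to associate in magnesium-rich folding mixtures. That calls for annealing only within a measured window, then cooling quickly. Short blunt duplexes in dilute sodium buffer do not aggregate that way, so proceed normally.

1. Mix equal molar amounts, so that neither strand is left over.
2. Heat to 95 °C for five minutes to remove existing pairing.
3. Let the block cool overnight, since extra time does no harm here.
4. Run a native gel to confirm a single duplex band.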